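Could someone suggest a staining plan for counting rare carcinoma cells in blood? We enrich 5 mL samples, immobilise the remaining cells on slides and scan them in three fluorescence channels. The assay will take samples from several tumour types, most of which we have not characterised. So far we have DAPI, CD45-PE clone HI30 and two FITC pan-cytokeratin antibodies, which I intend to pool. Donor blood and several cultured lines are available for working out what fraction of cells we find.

The detail that matters is that your tumours are uncharacterised, so some may contain very little cytokeratin. Pooled direct conjugates can miss about nine in ten such cells. Recognising more isoforms does not ensure enough light from a scarce protein. Use indirect staining, which puts several fluorescent secondaries on each primary.

Order unlabelled mouse IgG1 primaries and an IgG1-specific secondary. Replace HI30 with the IgG2a CD45 clone 5B1, because HI30 is IgG1 and the secondary would turn your leukocytes green. A general anti-mouse secondary would do that with either clone.

1. Fix and permeabilise the immobilised cells. Do all staining at room temperature in PBS with 1% BSA, 0.05% Tween 20 and Fc receptor block.
2. Apply unlabelled CK3-6H5, AE1 and AE3, starting at 5 µg/mL, for 30 minutes. Wash three times.
3. Apply Alexa Fluor 488 anti-mouse IgG1 at 10 µg/mL, 5B1-PE at about 1:11 and DAPI at 0.5 µg/mL for 20 minutes. Wash three times.
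4. Scan, and count nucleated, cytokeratin-positive, CD45-negative cells.
5. Settle concentrations, exposures and thresholds using your dimmest relevant line, unspiked donor cells and a slide without cytokeratin primaries. A bright line would pass even with an inadequate stain.
6. Spike about 10, 100 and 1,000 cells of each line in replicate. Calculate percentage recovery as 100 × detected / spiked, and check linearity.
7. If recovery is poor, stain matched aliquots directly and indirectly, and count cells before staining, to separate faint cells from lost ones.

You may still miss a quarter to a half of weakly expressing cells. Enrichment loses some, and cells without cytokeratin will never stain. That estimate rests on limited experience with cultured cells, so use your own spikes to establish recovery, and do not assume that patient cells will match them.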